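What is left among a filter's rejects? In genome assembly, insisting that fragments match right to their ends rejects many correct bridges across gaps. A repeated sequence's tip may come from just one of its locations, and so disagree with the others.

In microarray analysis, a strict score cutoff rejects real DNA deletions that cover few probes, because scores rise with probe count. Both rules demand something inessential, so both reject piles contain the very thing being sought.

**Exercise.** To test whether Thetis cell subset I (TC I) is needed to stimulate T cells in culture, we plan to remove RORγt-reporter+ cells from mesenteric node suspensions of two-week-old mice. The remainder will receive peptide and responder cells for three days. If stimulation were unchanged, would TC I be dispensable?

**Solution.** That inference assumes no true target fails the selection rule. Like mismatched bridges and short deletions, however, dim TC I stay among the rejects. They express so little RORγt that 40–50% would remain, possibly sustaining the response. Depleting by RORγt fate mapping would leave most of these behind too.

Define TC I as lineage-negative, CXCR6−, MHCII-high, NCAM1+ leukocytes, irrespective of reporter signal. Remove that entire population, and recount it in the remainder to verify depletion before comparing with a mock-sorted culture.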